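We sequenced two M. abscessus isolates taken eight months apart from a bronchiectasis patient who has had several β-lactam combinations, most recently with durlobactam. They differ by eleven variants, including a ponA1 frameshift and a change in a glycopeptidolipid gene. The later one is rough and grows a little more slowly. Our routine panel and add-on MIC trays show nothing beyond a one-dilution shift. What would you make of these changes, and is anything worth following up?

This looks like one persisting strain adapting within the patient, and the ponA1 frameshift should make you suspect durlobactam resistance despite the flat MICs. Eleven variants fits persistence better than reinfection. The glycopeptidolipid change probably explains the rough morphology, which is common in chronic infection and associated with more aggressive disease.

PonA1 is a penicillin-binding protein involved in cell wall synthesis, so its disruption could plausibly slow growth. Its loss can also cause high-level durlobactam resistance on agar while the broth MIC moves by one dilution or less, so your trays cannot exclude it. Treatment may have selected the frameshift, but two isolates cannot establish that.

First confirm the frameshift in the reads, see which domains it removes, and check the other nine variants, especially any in β-lactamase, transpeptidase or regulatory genes. The key test is durlobactam agar dilution on both isolates and a susceptible reference together, using 7H10 with twofold steps from 1 to at least 128 mg/L, read at five days. Treat an independently repeated rise of fourfold or more as reduced susceptibility, though this is not a clinical breakpoint. Test the combinations the patient received too, adding time-kill testing for tolerance. Use fresh drug, matched viable counts and drug-free growth curves, and disperse the rough isolate carefully, since clumping and slow growth can both mislead. Testing several colonies from stored samples would show when each change appeared and whether they travel together.

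If a reproducible difference emerges, ask a reference or research laboratory about complementation with intact ponA1. Meanwhile, tell the clinicians about the persistence and rough conversion, and that durlobactam resistance is suspected pending agar testing. The effect of PonA1 loss may vary between strains, and its impact on combinations and patient outcomes is unknown, so don't change treatment on this genotype alone.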